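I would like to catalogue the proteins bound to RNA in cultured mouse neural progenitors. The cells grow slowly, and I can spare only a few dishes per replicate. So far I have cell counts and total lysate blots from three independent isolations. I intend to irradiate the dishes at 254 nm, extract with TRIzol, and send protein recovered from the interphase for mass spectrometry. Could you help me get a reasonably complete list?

A protein appears in such data mainly because a crosslink holds it to RNA at the interphase until RNase releases it. UV probably links only a small share of the bound molecules, so a few dishes may leave many binders undetectable. Mild formaldehyde recovers much more protein and is the better starting point.

Treat the progenitors with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then with 125 mM glycine for 5 minutes. Carry out three TRIzol and chloroform separations, saving the interphase each time. Precipitate with methanol, resuspend in buffer containing 1% SDS, and heat at 95 °C for 20 minutes. Cool, digest with RNase A/T1, separate once more, and precipitate protein from the organic phase.

Support for this choice comes from HEK293T cells and a few markers, so test it on your mouse cells first. Blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase samples. Proceed if hnRNP C and SRSF1 require RNase for recovery and actin and histone H3 stay out. Because fixation can retain indirect partners, verify your key discoveries with UV.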